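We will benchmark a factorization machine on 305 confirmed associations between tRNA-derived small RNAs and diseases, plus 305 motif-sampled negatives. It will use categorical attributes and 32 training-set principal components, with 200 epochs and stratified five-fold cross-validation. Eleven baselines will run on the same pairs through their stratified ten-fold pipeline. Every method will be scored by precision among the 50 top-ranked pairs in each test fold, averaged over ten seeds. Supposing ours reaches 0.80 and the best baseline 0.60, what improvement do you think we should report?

The test folds differ in size, which matters greatly for precision at a fixed cutoff of 50. With 610 pairs, each of your five folds holds 122 pairs, including 61 positives, so a perfect ranking scores 1.00. Each of the baselines' ten folds holds only 61 pairs, including 30 or 31 positives, so even a perfect ranking averages 0.61. Random ranking scores 0.50 in both cases.

The best baseline's 0.60 is therefore almost at its ceiling, with about 30 of an average 30.5 positives in its top 50. Your 0.80 means retrieving 40 of 61 positives under a much more selective cutoff. These scores cannot show which method is better, and the baseline could well be the stronger one. Averaging over seeds does not remove the mismatch.

You should report no improvement from these numbers, whether as 20 percentage points or 33%. Rerun all twelve methods on identical folds and seeds, using a cutoff comfortably below the number of positives per fold, and report paired differences alongside AUROC and precision-recall area.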